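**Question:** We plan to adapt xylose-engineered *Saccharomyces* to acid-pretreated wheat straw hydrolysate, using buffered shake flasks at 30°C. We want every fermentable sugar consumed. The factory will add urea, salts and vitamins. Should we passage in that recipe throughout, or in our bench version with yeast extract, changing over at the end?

**Best answer:** Your first option puts stressed organisms on a stripped-down diet. Plentiful fuel can then hide a shortage of something else, and the stress takes the blame. Mouse pups separated from their mothers and weaned early are underweight on low-protein gel but near normal on chow, possibly because the gel malnourishes them.

Your yeast reaches xylose last. If it stalls earlier, passaging probably rewards survival alone, and you would blame inhibitors for the leftover sugar. Mineral-only evolution can give such tolerant non-finishers in sulfite liquor. For straw it's a suspicion, so compare residual xylose in both recipes.

I'd take the second route for most lines, with 10 g/L yeast extract. Restart at OD600 0.1 or less, and transfer at the plateau after confirming xylose consumption. Then rank isolates by residual xylose in the factory recipe, since only some may cope without extract.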